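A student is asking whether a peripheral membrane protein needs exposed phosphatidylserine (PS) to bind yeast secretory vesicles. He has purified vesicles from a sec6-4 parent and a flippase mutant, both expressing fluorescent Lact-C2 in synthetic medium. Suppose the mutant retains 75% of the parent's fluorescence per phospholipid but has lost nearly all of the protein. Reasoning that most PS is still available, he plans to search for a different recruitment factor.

Question 1. Do these data justify setting PS aside?

They do not. His reasoning assumes that all the fluorescence reports PS, but vesicles with none still give a signal. If r is the mutant signal and b the PS-free signal, both as fractions of the parent's, relative exposure is (r − b) / (1 − b). In synthetic medium, b can be about two-thirds, which would leave only a quarter of normal exposure. That could explain the missing protein. Support for this value of b is thin, so he must determine it himself.

Question 2. How should he obtain the numbers?

Above all, he should grow a PS-free sec6-4 cho1Δ strain beside the other two, with identical probe and medium, because background changes with the medium. All cultures should receive the 1 mM ethanolamine that cho1Δ requires. Rich medium is preferable for its lower background, provided the cells survive warming. A nonbinding probe offers a second negative control.

After two hours at 37 °C, he lyses spheroplasts, removes debris at 13,000g, collects membranes at 100,000g, and floats them through 15–30% Nycodenz, with 0.1 M NaCl in the buffers. He measures fluorescence and phospholipid phosphate throughout the gradient, confirms a shift-dependent lipid peak containing Pma1, and calculates fluorescence per phospholipid in and beside that peak. Each independent preparation supplies its own r, b and corrected exposure.

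Question 3. What may he then conclude?

He should compare the mutant statistically with both controls and report the uncertainty, which grows on subtraction. A match to cho1Δ means exposed PS is undetectable, leaving PS a plausible recruiter. Overlapping controls or the absence of a clean peak permit no conclusion. The estimate applies to low-density vesicles and presumes, without proof, a shared background and a linear response. Deciding whether flipping or supply has failed also takes a measurement of total vesicle PS.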